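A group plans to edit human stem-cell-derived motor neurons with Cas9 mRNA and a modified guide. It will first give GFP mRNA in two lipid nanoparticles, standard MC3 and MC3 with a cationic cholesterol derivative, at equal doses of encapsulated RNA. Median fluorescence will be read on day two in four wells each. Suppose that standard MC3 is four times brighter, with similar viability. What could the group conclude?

Unequal dosing is the obvious objection, but the doses are matched for encapsulated RNA. The subtler difficulty is that the material delivered in the test differs from the material to be delivered in use. A proxy preserves a ranking only when it makes much the same demands as the real task. When the demands differ, even a wide and reproducible lead may vanish or invert.

Fluorescence demands that one short transcript arrive intact. Editing demands that a far longer transcript and a small guide both function in one cell. By calling standard MC3 the better editor, the group would risk throwing away the formulation it needs.

It may conclude only that standard MC3 gives more GFP expression. In human neurons, a particle with a lead of this size can yield under half the editing of its dimmer rival. The explanation probably lies in how each cargo is packaged, protected or released. The evidence is narrow, and gives no grounds for backing the dimmer particle either.

To decide, the group should load both with Cas9 mRNA and the same guide at a 1:1 mass ratio. At least three wells each receive 125 ng total RNA per 20,000 cells in 100 µL, and another set receives less, to reveal differences that saturation would hide. Sequencing should wait about two weeks while indels accumulate. After a repeat with fresh particles and neurons, the group should take the better editor, or choose on toxicity and cost if the gap lies within batch variation.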